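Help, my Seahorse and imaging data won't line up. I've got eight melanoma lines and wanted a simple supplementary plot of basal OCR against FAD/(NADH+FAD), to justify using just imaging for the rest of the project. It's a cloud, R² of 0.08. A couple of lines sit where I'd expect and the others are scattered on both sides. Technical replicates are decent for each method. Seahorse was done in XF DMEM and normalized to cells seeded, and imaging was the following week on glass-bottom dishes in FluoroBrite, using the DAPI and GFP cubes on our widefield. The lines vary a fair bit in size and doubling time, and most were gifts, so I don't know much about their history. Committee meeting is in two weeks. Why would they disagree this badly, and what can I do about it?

My best bet is the Seahorse normalization, but even clean data may correlate poorly. OCR measures flux, while the ratio reflects redox balance, which also depends on fuel supply and NADPH.

I'd check these in order:

1. Cells seeded ignores size and growth, inflating OCR for large or fast lines. Repeat with protein normalization, plus Hoechst counts if possible.
2. The conditions differed. Run both assays on the same day, from one flask, in phenol red-free XF DMEM with 10 mM glucose, 2 mM glutamine and 1 mM pyruvate at 37°C.
3. Melanin and background distort the ratio. See whether your outliers have darker pellets, subtract cell-free background, and fix exposures. Your DAPI cube should excite near 360 nm, since 400 nm barely excites NADH.
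4. Gifted lines may carry mycoplasma or be misidentified. Test now and send for STR profiling.

The quickest imaging check is titrated FCCP (0.5 to 2 µM), which should raise the ratio, and rotenone plus antimycin (0.5 µM each), which should lower it. Do that this week, then the matched experiment next week.

If a line still pairs low OCR with a high ratio, both may be right, since lasting respiratory defects can raise the ratio. That may not hold in melanoma, so check whether its NADH fails to rise with the inhibitors.

If the drugs work but the cloud remains, show your committee the responses within each line. Those support imaging for treatment effects, while you keep Seahorse for comparing respiration between lines.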